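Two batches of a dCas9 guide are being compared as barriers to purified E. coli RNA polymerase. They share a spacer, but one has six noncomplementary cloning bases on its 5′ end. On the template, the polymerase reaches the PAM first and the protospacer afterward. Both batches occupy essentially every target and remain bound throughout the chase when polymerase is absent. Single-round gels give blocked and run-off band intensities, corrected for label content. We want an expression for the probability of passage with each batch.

Unpaired 5′ bases weaken the block when polymerase arrives from the PAM-distal side, probably by helping the guide peel away. Here it arrives at the PAM, where such extensions do not change the outcome, so the ordinary derivation holds.

Suppose n polymerases reach the target. Because every target stays occupied until they arrive, all n collide. If each passes with probability p, the run-off signal R is proportional to np and the blocked signal S to n(1 − p). Dividing gives p = R/(R + S). Apply this to both batches, expecting values near zero.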